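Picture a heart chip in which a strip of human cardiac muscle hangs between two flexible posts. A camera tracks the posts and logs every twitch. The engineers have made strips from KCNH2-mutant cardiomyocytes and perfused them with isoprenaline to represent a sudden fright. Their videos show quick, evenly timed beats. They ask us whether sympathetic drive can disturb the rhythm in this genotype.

Those even beats arise because perfused agonist stimulates the muscle uniformly. A real fright works through sympathetic neurons, which KCNH2 variants can render hyperactive. Firing such neurons can scatter the rhythm, and propranolol may fail to prevent it.

So give the chip nerves by fusing a mutant sympathetic organoid to each strip. With the camera running, perfuse 100 nM atropine, then add 30 µM nicotine. Compare the spread of intervals during nicotine's first 30 seconds with baseline and with wild-type chips. Chips are an extension from rings, so verify that innervated wild-type strips speed up.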